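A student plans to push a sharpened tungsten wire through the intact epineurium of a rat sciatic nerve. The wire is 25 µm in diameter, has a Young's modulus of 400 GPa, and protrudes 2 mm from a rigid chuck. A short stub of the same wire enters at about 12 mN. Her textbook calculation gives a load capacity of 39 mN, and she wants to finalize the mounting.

A tip pressing on a curved, movable sheath can travel sideways before it reaches puncture force, even when it is sharp.

Question 1. Why is her threefold margin misleading?

It assumes that the nerve pins the tip, with effective length factor K = 0.7. If the tip skids or the nerve rolls, the wire approaches the fixed-free condition, K = 2. Buckling load varies as 1/K², so about an eighth remains.

Question 2. What capacity should she design around?

She should use P = π²EI/(2L)², where I = πd⁴/64 for diameter d. This gives about 4.7 mN, well short of 12 mN. Some attempts may succeed, but she cannot count on favorable contact.

Question 3. How should she change and check the mounting?

Solving for length gives L = (π/2)√(EI/F), or about 1.25 mm at F = 12 mN. She should shorten it further for a separate safety margin. Because this behavior is extrapolated from limited evidence in ganglia, she should film repeated insertions into fresh nerve while recording force. Puncture produces a sudden force drop, whereas buckling produces bowing without one.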